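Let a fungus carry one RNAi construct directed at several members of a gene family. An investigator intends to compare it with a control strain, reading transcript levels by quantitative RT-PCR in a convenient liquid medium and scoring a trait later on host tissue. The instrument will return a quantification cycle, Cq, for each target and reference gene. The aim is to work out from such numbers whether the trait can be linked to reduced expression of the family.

Most people would calculate knockdown in the liquid medium and apply that figure to the host. Following the numbers back shows what this assumes.

1. Let N(g,c,t) be the amount of transcript from gene g in condition c at time t. With amplification near 100% efficiency, product doubles each cycle, so Cq equals a constant minus log₂ of the starting amount.
2. That amount also depends on how much fungal RNA was loaded. Define ΔCq as the target's Cq minus the mean Cq of stable, fungus-specific references, and loading cancels. Primers must lie outside the RNAi fragments so that only the native transcript counts.
3. Subtract the control's ΔCq at the same c and t to get ΔΔCq. The assay constants cancel, leaving R(g,c,t) = 2^(−ΔΔCq), the ratio of N in the line to N in the control.
4. Nothing has cancelled g, c or t. Using the liquid-medium value assumes that R stays constant across conditions and ages.

That assumption fails in Botrytis cinerea, where five xylanase genes are silenced in tomato-extract culture but two of them exceed wild-type expression in tomato leaves. Multi-gene silencing also shifts with conditions or life stage in Magnaporthe oryzae and Cladosporium fulvum. How widely this extends is not established, but a similar shift in your fungus would invalidate the inference.

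You must therefore obtain R on the host at scoring time. Grow one or two lines and a control, ideally with an empty vector at the same locus, in both settings with at least three biological replicates. Add an earlier harvest for a trait that develops in stages. Keep every R separate, because a mean below one can include a value above one.

If every target is suppressed, confirm this in the final lines, require independent lines to agree, and assay enzyme activity where feasible. If any escapes, neither credit the trait to the silenced genes alone nor call the family dispensable. Make another fragment or a deletion your first attempt, and then determine every R afresh.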